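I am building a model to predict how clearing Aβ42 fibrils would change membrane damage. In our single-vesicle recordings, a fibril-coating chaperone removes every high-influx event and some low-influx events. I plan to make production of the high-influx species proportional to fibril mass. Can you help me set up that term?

Influx reports activity, so a neutralised oligomer looks like one that never formed. Coating fibrils should spare primary production, which makes your complete loss suspicious. If that species is primary, your model would overstate the benefit of clearance.

Count the two populations separately. Give either a fibril-dependent source only if it rises with fibril mass, dominates with 2% seeds and declines with an unrelated secondary-nucleation inhibitor. An early population that seeding depletes and that inhibitor spares needs a primary source. Test neutralisation by adding your chaperone to preformed aggregates.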